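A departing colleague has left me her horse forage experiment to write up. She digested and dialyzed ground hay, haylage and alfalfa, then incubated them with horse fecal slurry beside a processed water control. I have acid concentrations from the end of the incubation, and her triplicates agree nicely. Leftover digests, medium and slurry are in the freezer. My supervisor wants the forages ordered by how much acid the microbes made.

What did these bottles contain before anything fermented? She took no time-zero samples, and forage acids might have outlasted dialysis. A value above the water control could then be the remains of a large starting load. Her triplicates would agree either way.

I need to reconstruct a separate baseline for every forage and acid. I will assay the frozen materials, including the water digest, multiply each concentration by its volume fraction in the bottle, and add the contributions. For instance, a digest holding 20 mM acetate at a quarter of the volume would supply 5 mM before counting medium and slurry. Too little is known about carryover for me to guess these values.

Then I will subtract each baseline from its endpoint and take away the control's change. I will present the results as estimated net effects, with baselines and uncertainty.

If the stored digests are unusable, repeat preparations are a weaker substitute. Failing that, I can only list endpoints, explain that production and carryover are inseparable, and decline to rank. Next time I will sample every bottle at inoculation.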